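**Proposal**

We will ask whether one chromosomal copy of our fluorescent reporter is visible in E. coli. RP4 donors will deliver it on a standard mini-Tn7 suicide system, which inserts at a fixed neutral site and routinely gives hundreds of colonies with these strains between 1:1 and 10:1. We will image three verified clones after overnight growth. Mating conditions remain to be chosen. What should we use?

**Review**

Position effects would ordinarily worry me, but every clone will carry the reporter at the same site. There is also the temptation to maximise delivery, and processes pushed too far often return less. In yeast, two strong DNA nicks can expand a gene array less than an unequal pair. Here, vectors lacking entry exclusion let surplus donors kill recipients by repeated mating, which is why large libraries can benefit from trbK expressed on the delivered DNA.

That loss matters when the answer depends on how many mutants survive. Yours needs three out of hundreds, and the deaths of other cells cannot change their brightness after regrowth. Keep the vector, use your customary mating within that range, verify three insertions, and image them.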